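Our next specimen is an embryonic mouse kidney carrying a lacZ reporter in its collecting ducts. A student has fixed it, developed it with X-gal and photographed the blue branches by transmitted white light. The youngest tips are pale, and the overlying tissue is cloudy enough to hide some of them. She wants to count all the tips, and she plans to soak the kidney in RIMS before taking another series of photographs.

Should a pale stain make her hesitate? Remember when RIMS costs you signal. It is rich in iohexol, which reduces the fluorescence of xanthene dyes like fluorescein and Alexa Fluor 488. With a weak label of that kind, you would replace some iohexol with other index-raising solutes. But look at how she sees her ducts. The blue precipitate absorbs transmitted light, so her measurement involves no fluorescence to dim. She should go ahead with RIMS, let the kidney become transparent, and count the tips as she focuses through it.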